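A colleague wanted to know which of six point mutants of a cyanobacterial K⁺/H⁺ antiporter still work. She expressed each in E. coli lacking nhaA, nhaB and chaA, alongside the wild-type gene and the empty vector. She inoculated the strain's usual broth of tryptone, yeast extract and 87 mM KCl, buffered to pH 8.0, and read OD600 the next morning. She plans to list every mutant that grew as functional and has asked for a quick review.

Growth in this broth cannot show that a mutant works. Added potassium helps the host itself tolerate alkali, so even cells with a dead transporter can grow at pH 8.0. Moving to pH 8.5 would suppress that background, but it can also stop cells with a working antiporter. The repair is to leave out the KCl and keep the pH where it is. Tryptone and yeast extract bring enough potassium for rescue.

I would repeat the test as follows.

1. For each litre, dissolve 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid (100 mM), and titrate with Tris base to a final pH of 8.0. Make a pH 7.0 version too. Neither should receive KCl, NaCl, KOH or NaOH.
2. Keep the empty vector and the wild-type positive control. Add an antiporter that carries only Na⁺ and Li⁺, to check whether stray sodium could account for growth.
3. Grow starters in the pH 7.0 broth to an OD600 of 1.0, then inoculate both broths at 1%.
4. Read OD600 after 24 hours at 37 °C. The next morning may be too early for cultures with a long lag.
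5. Score the mutants only if everything grows at pH 7.0, the wild type grows at pH 8.0, and both negative controls fail there. Otherwise, try small steps from pH 7.5 to 8.5 and use the mildest that separates the controls, since trace cations differ between batches.
6. Retest nongrowers with 87 mM KCl, looking for better growth than the empty vector. A mutant with lower potassium affinity might need the supplement.
7. Confirm growers by acridine orange dequenching in everted vesicles, using sodium-free KCl.

These conditions have been tried on very few transporters, so she should check that her controls separate before running all six mutants.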